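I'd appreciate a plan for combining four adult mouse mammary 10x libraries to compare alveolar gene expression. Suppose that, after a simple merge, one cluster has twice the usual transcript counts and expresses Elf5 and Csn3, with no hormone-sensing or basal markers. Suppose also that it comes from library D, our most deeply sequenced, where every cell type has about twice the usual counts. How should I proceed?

Use ordinary normalization and integration. High counts suggest doublets, two cells sharing a barcode, when a mammary cluster also blends neighboring lineages and lacks markers of its own. Yours expresses only the alveolar program, and its counts rise by the same factor as everything else in library D. Sequencing depth explains that, and there is no second parent from which to build a synthetic mixture.

Apply your routine filters per library, normalize for depth, integrate and recluster. Keep these cells in your comparison as alveolar cells.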